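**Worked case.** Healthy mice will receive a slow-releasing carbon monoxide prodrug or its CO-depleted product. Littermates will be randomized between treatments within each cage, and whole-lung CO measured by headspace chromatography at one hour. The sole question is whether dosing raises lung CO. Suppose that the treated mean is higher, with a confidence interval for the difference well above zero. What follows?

Differences in cage air might seem a concern, but both treatments share every cage.

The measurement does merge a treatment's contribution with an existing pool, which makes relative changes look smaller. Likewise, pooling all the holes that cells digest in gelatin understates a change concentrated far from the cells. In lung, endogenous CO probably hides some effective doses, so a flat reading cannot justify rejecting one.

That trap requires a null result, or a question about efficacy, and this case has neither. The background is present, but a pool common to both groups cannot create a systematic difference between them. Accept the ordinary interpretation: dosing raises total lung CO at one hour. Report the difference in pmol/mg with its confidence interval.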